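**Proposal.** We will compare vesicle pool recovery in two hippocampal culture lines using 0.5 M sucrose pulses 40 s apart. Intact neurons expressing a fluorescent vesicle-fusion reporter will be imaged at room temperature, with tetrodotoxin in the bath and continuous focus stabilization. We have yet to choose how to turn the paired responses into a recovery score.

**Review.** Spontaneous firing between pulses would be most readers' concern, but the bath already blocks action potentials.

A subtler issue arises whenever a stimulus can alter the apparatus reporting its effect, because lost sensitivity then resembles lost response. In whole-cell recordings, sucrose can raise access resistance roughly twofold between pulses, depressing the second current and apparent recovery. That error needs current flowing through a pipette. These neurons are imaged intact, so there is no access resistance to rise.

The conventional optical analysis is therefore appropriate. Subtract background, measure each fluorescence increase from its own pre-pulse baseline in the same boutons, and divide the second by the first. Average within coverslips and compare the lines across independent cultures.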